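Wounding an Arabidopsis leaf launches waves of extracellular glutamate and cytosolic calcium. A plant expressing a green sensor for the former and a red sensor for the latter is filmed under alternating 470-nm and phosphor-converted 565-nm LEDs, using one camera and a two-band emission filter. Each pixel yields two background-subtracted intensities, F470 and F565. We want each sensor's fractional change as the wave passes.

Reading F565 as pure calcium could understate the wave and exaggerate its resemblance to glutamate. The LED's secondary peak near 425 nm can escape its bandpass and excite the green sensor.

Let G and S be green and red fluorescence under their intended LEDs. Because both emission bands are always open,

F470 = G + C × S

F565 = S + L × G.

Here C represents direct blue excitation of the red sensor, and L mainly represents stray violet. The apparent red ΔF/F is therefore

(1 − w) × ΔS/S₀ + w × ΔG/G₀, where w = LG₀/(S₀ + LG₀).

This treats L as constant, although sensors often respond differently under violet light. Its size is also uncertain, so remove it optically with a 450-nm longpass in the 565-nm excitation path. If a green-only leaf then dims beyond normal transmission loss, refilm the affected plants.

With L near zero, F565 ≈ S, giving G ≈ F470 − C × F565. Obtain C from purified red protein as the blank-subtracted slope of F470 against F565 at matching powers and exposures. Subtract before normalizing, and only when C × S matters relative to G, because subtraction adds noise.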